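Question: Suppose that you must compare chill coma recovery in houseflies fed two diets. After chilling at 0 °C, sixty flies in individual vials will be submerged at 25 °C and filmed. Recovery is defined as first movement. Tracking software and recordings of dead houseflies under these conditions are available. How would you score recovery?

Model answer: Automation would let a single threshold crossing decide each time. Such endpoints can shift when faint motion is missed or noise is accepted. On heat ramps, a threshold borrowed from constant heat can make last movement late, probably because artifacts keep appearing in warming water after coma.

That problem needs an endpoint that later detections can overwrite. First movement is fixed once it occurs. An early artifact is conceivable, but for chill coma recovery automated and manual scoring are not known to differ.

I would therefore track as usual: sum activity in 15-second bins, subtract the dead-fly maximum, set negative values to zero, and compare the diets on time to the first nonzero bin.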